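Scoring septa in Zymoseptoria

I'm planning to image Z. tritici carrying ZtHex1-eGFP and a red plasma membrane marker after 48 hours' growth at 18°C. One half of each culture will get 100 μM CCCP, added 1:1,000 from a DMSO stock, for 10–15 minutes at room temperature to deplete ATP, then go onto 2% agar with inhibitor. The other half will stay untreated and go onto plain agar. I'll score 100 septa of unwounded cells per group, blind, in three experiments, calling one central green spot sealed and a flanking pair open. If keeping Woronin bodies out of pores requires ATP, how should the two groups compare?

If ATP is needed to hold Woronin bodies away from the pore, removing it should let them move inward without wounding. CCCP at 100 μM should collapse mitochondrial ATP production within minutes, and including it in the agar prevents recovery during imaging.

A misleading positive result could arise because only the treated cells receive DMSO. However, the final concentration is 0.1%, which fungi generally tolerate well. It would have to injure a substantial fraction of cells within a quarter of an hour to mimic the expected effect, and appreciable membrane disturbance usually takes concentrations many times higher. Adding 0.1% DMSO to the control is easy, but its absence is unlikely to change the answer. Mounting stress is shared by both groups, and visibly wounded cells are excluded.

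A less visible problem is that CCCP also carries protons across the plasma membrane, which can acidify cells and dim eGFP. To create false sealed scores, dimming would have to remove one flanking spot selectively and leave the other looking central. General dimming does neither, Hex1 is densely concentrated, and the red marker fixes the septum's position. Acidification does mean that a positive result supports ATP dependence without proving that ATP is the only relevant change.

The CCCP group should therefore show a clearly higher proportion of septa with one central green spot and fewer flanking pairs, while untreated cells should show mostly open septa with a minority sealed. Conversion need not be complete, and septa retaining flanking bodies beside a plug may be scored open, making the measured increase conservative. The comparison is a reasonable test of the prediction as planned.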